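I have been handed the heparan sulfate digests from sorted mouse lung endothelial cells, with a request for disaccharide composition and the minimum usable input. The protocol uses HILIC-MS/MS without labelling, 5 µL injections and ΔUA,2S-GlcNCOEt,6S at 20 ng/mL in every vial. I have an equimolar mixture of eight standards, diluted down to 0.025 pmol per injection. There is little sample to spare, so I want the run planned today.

My instinct is to worry about the trisulfated species shedding sulfate. But each injection carries about 0.17 pmol of internal standard, seven times my bottom calibrant, and that compound is only one methylene away from ΔUA,2S-GlcNAc,6S. Any background it supplies will stay put as I dilute. I might need roughly tenfold more material for that analyte, although evidence is thin and my lot may differ.

I will therefore begin with solvent and replicate spike-only blanks, reading all eight channels. Next I will halve and double the spike to see whether any background follows. If it does, and its retention and fragment ratios match the authentic disaccharide, I will suspect an impurity. Extra resolution cannot remove that, so I would lower the spike or replace the lot.

With the spike matched everywhere, I will fit R, summed analyte fragment area over internal standard area, against amount, including several levels from 0.025 to 0.25 pmol. Taking s as the standard deviation of R in spiked blanks, I will estimate detection at 3.3s/slope and quantification at 10s/slope, then verify both with low replicates. Anything indistinguishable from those blanks gets reported as not detected.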